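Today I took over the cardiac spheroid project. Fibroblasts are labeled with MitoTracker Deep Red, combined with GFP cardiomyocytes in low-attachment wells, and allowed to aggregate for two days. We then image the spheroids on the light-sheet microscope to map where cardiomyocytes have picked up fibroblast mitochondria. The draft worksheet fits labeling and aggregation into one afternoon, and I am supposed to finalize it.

What worries me is packing newly stained fibroblasts against their recipients. They will still be giving off dye however well I rinse, and I cannot wash the interior of a spheroid effectively. Cardiomyocytes would load their own mitochondria, and my map might show only where dye had spread. Changing the microscope or the geometry does not remove that problem.

The excess has to leave before aggregation, while the fibroblasts are still a monolayer. I will label the day before (100 nM, 20 minutes, 37°C), rinse with PBS, wash five times in medium, and leave the flask for 24 hours in fresh medium without dye. Only then will I pour that off, harvest, wash the pellet twice and assemble spheroids.

I cannot assume a day suffices in three dimensions. For each batch, spare rested donors will condition medium for two days, and I will filter it onto cardiomyocyte-only spheroids for an equal period. These should stay dark at my imaging settings. That cannot exclude dye crossing cell contacts, so I will score discrete organelles, distrust uniformly glowing networks, and confirm the main pattern with a genetic mitochondrial label.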